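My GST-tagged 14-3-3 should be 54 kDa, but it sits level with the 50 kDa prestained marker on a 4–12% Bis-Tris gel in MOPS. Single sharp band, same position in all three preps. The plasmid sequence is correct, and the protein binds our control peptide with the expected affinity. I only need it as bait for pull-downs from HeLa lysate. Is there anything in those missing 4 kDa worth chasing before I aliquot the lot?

No, go ahead and aliquot it. An apparent 50 kDa for a 54 kDa protein is within normal SDS-PAGE error. Prestained markers are only approximate, and their apparent sizes shift with the gel and buffer system. With the correct sequence, one reproducible sharp band and the expected affinity, you have good evidence that the bait is fine.

Snap-freeze single-use aliquots in buffer with about 10% glycerol and 1 mM DTT, and store them at −80°C. For the pull-downs:

- Start with 10 to 20 µg bait on 20 µl glutathione beads and 0.5 to 1 mg lysate, for two hours at 4°C.
- Keep phosphatase inhibitors in the lysis and wash buffers, since most 14-3-3 partners bind through phosphoserine or phosphothreonine.
- Run equimolar GST alone alongside to identify background binders.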